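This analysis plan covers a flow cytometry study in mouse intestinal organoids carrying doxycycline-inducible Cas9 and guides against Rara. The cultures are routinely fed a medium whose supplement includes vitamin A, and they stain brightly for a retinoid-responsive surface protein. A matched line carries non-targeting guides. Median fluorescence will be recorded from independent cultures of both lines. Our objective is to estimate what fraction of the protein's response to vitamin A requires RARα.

Editing will take place while the target is off. Adding doxycycline in routine medium would remove the receptor from cells that already express the protein, and any carryover would be counted as RARα-independent. Extra waiting cannot be trusted to clear it.

1. A pilot will establish that vitamin A-free medium lowers staining, that the organoids stay healthy, and that resupplying the vitamin restores staining. Support for this approach comes from limited mouse tissue work, so the pilot will set our timings.
2. Both lines will be depleted until fluorescence is low, then given doxycycline. They will remain depleted until receptor loss is confirmed.
3. Half the cultures of each line will then regain vitamin A, and all will be measured together. Resupplied controls should match cultures that were never deprived. Otherwise, we will revise the intervals.
4. Induction will be resupplied minus depleted fluorescence, and dependence will be 1 − (edited induction / control induction).

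Unedited cells will be considered before any residual response is assigned to other receptors. Our conclusions will cover induction only, since established expression may be sustained differently.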